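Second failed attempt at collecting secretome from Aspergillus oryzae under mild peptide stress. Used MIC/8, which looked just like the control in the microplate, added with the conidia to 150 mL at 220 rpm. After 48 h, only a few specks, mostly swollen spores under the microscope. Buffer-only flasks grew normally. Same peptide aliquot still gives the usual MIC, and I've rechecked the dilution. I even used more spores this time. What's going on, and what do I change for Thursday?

Your MIC/8 is most likely an inhibitory dose for germinating conidia in a shaken flask. Some antifungal proteins suppress nearly all growth there even at a hundredth of the static plate MIC, for unclear reasons, and extra spores won't reliably help. An endpoint plate reading can also hide a long germination delay. Swollen spores fit that, and your checks largely rule out the peptide and the inoculum. For Thursday, if the acute response will do, grow the mycelium first and then treat it.

1. On Wednesday, inoculate about 10^6 conidia per mL without peptide and grow for 16 to 20 hours at 30 °C.
2. Collect on Miracloth, rinse, and divide equal wet weights into fresh, warm medium. A defined medium keeps the secretome cleaner, but check that the peptide is active in it.
3. Run buffer, MIC/8, MIC/2 and 2 times MIC in 25 mL cultures, since established hyphae usually tolerate more.
4. Sample at about 6 and 24 hours, and choose the dose that reduces biomass gain by roughly 20% with little propidium iodide staining. Leaky hyphae will contaminate the secretome with cytoplasmic proteins.
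5. Filter, chill, add protease inhibitors, and record dry weights for normalisation. Check that the peptide survives too, because A. oryzae secretes plenty of proteases.

If exposure must begin with conidia, make Thursday a pilot. Titrate twofold from MIC/16 to about MIC/1,000 in your actual 150 mL, 220 rpm setup, with a buffer control. Choose by dry weight at 48 h, going lower if needed. Should your plate and flask media differ, match them, since lower salt can greatly increase potency.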